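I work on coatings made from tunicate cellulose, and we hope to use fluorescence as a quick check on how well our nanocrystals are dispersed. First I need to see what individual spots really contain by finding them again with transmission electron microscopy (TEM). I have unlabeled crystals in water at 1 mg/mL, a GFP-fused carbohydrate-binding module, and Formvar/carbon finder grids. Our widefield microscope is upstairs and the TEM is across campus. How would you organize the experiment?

Your biggest risk comes between the two microscopes. As a water film evaporates, it can carry crystals away from their photographed positions and pile them together. You would lose the correspondence and might blame a good batch for aggregates formed on the grid. Marker beads cannot track that rearrangement, while drying the grid in advance costs much of its GFP brightness.

The remedy is a thin layer of 1% gelatin, which restrains the crystals without extinguishing the label or masking them in TEM. Ordinary food gelatin will do.

1. Dilute the cellulose to 0.002 mg/mL and label it with the binding module at 0.05 mg/mL for 30 minutes at room temperature.
2. Blend it 1:1 by mass with 2% gelatin, giving 0.001 mg/mL crystals.
3. Keep the blend at 45 °C for 15 minutes, then let it cool to room temperature.
4. Load 5 µL onto a grid and blot after 2 minutes of settling. Make another grid with gelatin alone to check background.
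5. Go directly upstairs. With a GFP or FITC filter, map at 10× and photograph spots with a 40×/0.95 air objective. Stay inside the openings and note the nearby finder marks.
6. Carry the grid to the TEM when it has dried, and add no wash or stain.
7. Locate each target by the arrangement of its neighbors, then count the rods there. Light cannot separate objects closer than roughly 200 nm.

Tunicate crystals are long, so dilute further if they overlap. Blot more thoroughly next time if their outlines are faint. Take sizes from a separate, negatively stained preparation without gelatin, because lengths can appear greater in gelatin.

The approach has only limited support, from bacterial cellulose. Confirm that patterns survive the transfer with your material, and look for rods lacking a fluorescent partner before you rely on it for batch testing.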